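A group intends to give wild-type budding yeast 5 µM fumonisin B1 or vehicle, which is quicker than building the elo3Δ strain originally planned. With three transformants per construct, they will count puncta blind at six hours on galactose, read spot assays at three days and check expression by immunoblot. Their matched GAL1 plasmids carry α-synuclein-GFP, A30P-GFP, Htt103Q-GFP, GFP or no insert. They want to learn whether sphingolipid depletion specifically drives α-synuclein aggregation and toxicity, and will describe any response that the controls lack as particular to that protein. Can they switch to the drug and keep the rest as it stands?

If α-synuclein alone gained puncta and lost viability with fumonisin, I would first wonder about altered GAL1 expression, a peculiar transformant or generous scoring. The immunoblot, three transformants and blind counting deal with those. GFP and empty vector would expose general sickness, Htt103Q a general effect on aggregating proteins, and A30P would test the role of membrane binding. But suppose A30P failed to respond. That would suggest membrane binding is needed, without telling me whether it is all that is needed. α-Synuclein is the only construct here that loads the plasma membrane heavily, and the drug changes membrane lipids. Being α-synuclein and being an abundant protein at that membrane are confounded.

I cannot tell by reasoning whether an innocuous protein would suffer there too. The experimental answer, on limited evidence, is that it can. GFP carrying a lipid anchor can form puncta and become toxic when sphingolipid synthesis is inhibited, although soluble GFP is unaffected. Running such a protein alongside would show how much of their response is generic.

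They can switch to 5 µM fumonisin, but should add a matched GAL1 plasmid with the last nine residues of Ras2 at GFP's extreme C terminus. After confirming that it reaches the membrane harmlessly, at a level comparable to α-synuclein, they should compare drug with vehicle for puncta at six hours and growth at three days. Whatever the two proteins share should be described as a general defect, leaving only α-synuclein's excess as a candidate for specificity.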